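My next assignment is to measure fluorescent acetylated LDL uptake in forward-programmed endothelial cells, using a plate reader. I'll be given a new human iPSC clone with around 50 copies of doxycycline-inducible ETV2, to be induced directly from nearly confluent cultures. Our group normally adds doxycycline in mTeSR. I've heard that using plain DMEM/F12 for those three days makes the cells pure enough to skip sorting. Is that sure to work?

For purity in this kind of clone, yes, the method is established. Nearly confluent human pluripotent cells with roughly 30–50 copies give over 95% CD31+CD144+ cells after three days in plain DMEM/F12. It doesn't promise more endothelial cells, since it may work by starving out those that fail to convert, and a clone that converts badly could then lose most of its cells. I'll therefore give this new clone one run beside our mTeSR routine.

The change is worth making. With mTeSR I'd expect about one cell in five to lack the marker pair, and the plate reader would blend those cells into my uptake value.

On day −1, I'll plate single cells on Matrigel in mTeSR plus 10 µM Y-27632. The range is 1–3 million per six-well well, and I'll use 2.5 million.

On day 0, I'll confirm near confluence, rinse, and start 1 µg/mL doxycycline in plain DMEM/F12, leaving the comparison wells in mTeSR with the same dose. The plain medium gets no serum or growth factors. Insulin reduces purity, so Advanced DMEM/F12 is out, and I'll skip ITS and standard B-27 to be safe.

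On days 1 and 2, I'll feed, expecting the plain wells to thin.

On day 3, I'll lift the cells with Accutase and count live double positives. Purity near 95% settles it for plain medium, with extra wells if the count is low. Failing that, mTeSR stays if it performs better. Two poor results would send me to confluence, ETV2 induction and copy number.

That same day, I'll move the cells to collagen IV at about 30,000/cm² in human endothelial serum-free medium with 2% B-27 and 20 ng/mL FGF2, and feed them on day 4.

By day 5, I should have about four cells for each one seeded, at around 99% purity, and I'll run the LDL assay on those.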